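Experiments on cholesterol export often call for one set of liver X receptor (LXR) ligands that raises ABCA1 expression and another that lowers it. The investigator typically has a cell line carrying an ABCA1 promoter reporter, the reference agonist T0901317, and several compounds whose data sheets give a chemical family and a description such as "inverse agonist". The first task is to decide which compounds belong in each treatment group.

Assign groups by measurement, because neither label nor scaffold fixes direction. The related "inverse agonists" BE1218, GSK2033 and SR9238 illustrate this: in astrocytoma cells, BE1218 partially activates the ABCA1 reporter, while the other two suppress it. The evidence is limited and earlier reports disagree, so run concentration-response curves in your own cells and medium. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and group by the signed value at your working concentration. Positive values mark inducers, and negative values mark suppressors. Use recruitment of the coactivator SRC1 to LXRβ as supporting evidence.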